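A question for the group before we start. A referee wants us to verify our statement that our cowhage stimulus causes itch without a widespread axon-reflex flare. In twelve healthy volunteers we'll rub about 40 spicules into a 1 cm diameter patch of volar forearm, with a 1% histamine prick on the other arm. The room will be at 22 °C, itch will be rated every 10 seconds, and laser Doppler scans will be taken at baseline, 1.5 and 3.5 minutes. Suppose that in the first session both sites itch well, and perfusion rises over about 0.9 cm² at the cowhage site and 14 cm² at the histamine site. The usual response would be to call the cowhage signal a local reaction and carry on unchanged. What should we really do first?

A patch 1 cm across covers about 0.79 cm², so a response of 0.9 cm² corresponds to a circle only about 1.07 cm across. That is essentially the area we rubbed. The histamine response corresponds to a circle about 4.2 cm across, which is what I would expect of a spreading axon reflex.

Could the small signal reflect a failed stimulus? Spicules do vary in potency and insertion, but the site itched well, so we produced the sensation our claim concerns. Could a cool room, an unreactive volunteer or an insensitive scanner be hiding a flare? The other arm gave 14 cm² in the same person, in the same room, with the same instrument. The scanner also detected the small cowhage response, so it was not simply missing that site.

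Timing is the assumption that would embarrass us most, since a flare appearing after the last scan would go unseen. But axon-reflex vasodilation begins within tens of seconds of the responsible fibers firing and lasts for minutes, and cowhage itch typically peaks within the first couple of minutes. Scans at 1.5 and 3.5 minutes suit that time course, and our ratings every 10 seconds already show whether each person was itching when scanned. Nothing here suggests that a large flare is waiting to appear later.

I also wonder whether the local rise comes from rubbing, from the cowhage protease or from a very short-range reflex. Inactivated spicules or local anesthetic could help separate those, but none of the answers would change a statement about widespread flare. They would matter only if we claimed that there was no vascular or neurogenic response at all.

One volunteer does not establish the result, but that is what the other eleven are for. I am confident that the usual response is right. I would describe the cowhage signal as a local reaction confined to about the application site and carry on unchanged.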